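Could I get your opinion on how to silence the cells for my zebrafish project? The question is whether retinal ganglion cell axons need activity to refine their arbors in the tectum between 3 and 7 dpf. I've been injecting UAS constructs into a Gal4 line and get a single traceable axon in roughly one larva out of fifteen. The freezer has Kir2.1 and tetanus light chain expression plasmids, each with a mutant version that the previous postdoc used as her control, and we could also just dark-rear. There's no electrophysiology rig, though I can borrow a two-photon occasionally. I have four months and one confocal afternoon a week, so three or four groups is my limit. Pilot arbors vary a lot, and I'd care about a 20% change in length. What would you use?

I'd use Kir2.1, because it suppresses firing, which is what your question asks about. Tetanus toxin is better for asking about transmitter release, and dark-rearing leaves spontaneous activity intact.

Run three groups: Kir2.1, its mutant and fluorophore alone. The last is worth having because pore mutants can interfere with endogenous Kir2 channels and may not be neutral. Sequence the plasmids first, keep the fluorophore on the same construct, and inject all groups into each clutch.

If arbor length varies by 30%, detecting a 20% change takes about 35 axons per group. That means screening roughly 1,600 larvae, or 130 a week for twelve weeks, so presort on a fluorescence stereoscope and trace blind.

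Your weekly slot can't cover both 3 and 7 dpf in the same fish. Try splitting it into two sessions four days apart, since following each arbor measures refinement directly and accounts for starting size. Otherwise, image at 7 dpf, accepting that this shows only the final outcome. If yield falls short, drop the mutant and keep the other two groups.

Use the two-photon early to check that Kir2.1 suppresses visual responses in axons coexpressing GCaMP. Bear in mind that a lone silenced axon has active neighbours, so an effect could reflect competition.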